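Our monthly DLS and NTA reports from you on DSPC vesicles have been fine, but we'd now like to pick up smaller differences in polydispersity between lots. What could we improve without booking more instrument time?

The best gain is likely to come from reanalysing your existing NTA tracks with an iterative maximum likelihood fit that accounts for track length. This separates real size spread from tracking noise. We would leave the distributions number weighted, as converting to intensity weighting can make broad lots look uniform. We would then compare lots by (SD/mean)², with bootstrap confidence intervals, and keep DLS as the check on aggregates and overall width, since PDI differences of 0.02 or so are often noise.

For future lots, use the same filtered buffer, sample age and particle concentration, and we can fix the camera and detection settings. Splitting the usual captures across three independent dilutions also gives more realistic error bars.

To start, tell us the smallest difference that matters and pick two past lots you suspect differ. Comparing their gap with the scatter between captures will give a first indication of whether it is detectable.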